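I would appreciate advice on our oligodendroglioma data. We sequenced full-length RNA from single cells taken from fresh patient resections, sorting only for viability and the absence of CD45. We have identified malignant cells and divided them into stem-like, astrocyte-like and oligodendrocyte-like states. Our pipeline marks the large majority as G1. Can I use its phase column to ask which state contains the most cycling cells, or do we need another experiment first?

You can proceed with the data you have. Misleading G1 majorities are a concern when Seurat's default lists are used on very different material, notably mouse embryonic stem cells purified in S-phase and scored alone. Your cells come from human tumors, as those lists did, and your sort did not select a phase. A large noncycling population is also expected in this slow-growing cancer.

1. Remove doublets and low-quality libraries, then log-normalize the malignant cells together.
2. Confirm that the pipeline ran CellCycleScoring with the standard human S and G2/M genes, and that most of them are present in your matrix.
3. Count S and G2/M cells as cycling, and report the others as G0/G1.
4. As a routine check, inspect MCM5, PCNA and TOP2A, and see whether excluding barely positive scores changes your conclusion.
5. Calculate the cycling fraction for each state within each tumor, and compare states using patients as replicates.

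This question does not call for paired DNA sequencing or a custom marker set.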